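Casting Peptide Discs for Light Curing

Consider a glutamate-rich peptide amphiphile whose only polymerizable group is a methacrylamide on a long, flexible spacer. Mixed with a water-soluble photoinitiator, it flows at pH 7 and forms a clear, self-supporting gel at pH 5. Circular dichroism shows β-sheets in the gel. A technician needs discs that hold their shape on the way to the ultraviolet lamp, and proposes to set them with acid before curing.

The proposal is sound. Gelling with acid becomes a concern when the reactive group is a diacetylene, which needs its neighbors in a particular geometry. Removing charge can then give stronger assembly but less polymer. A flexibly tethered methacrylamide, however, reacts by ordinary radical addition and needs no such crystal-like register. The pH can therefore be chosen for convenient handling. Bring the mixture to pH 5, allow it to set in the molds, irradiate at a wavelength the initiator absorbs, and confirm the cure in the usual manner.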